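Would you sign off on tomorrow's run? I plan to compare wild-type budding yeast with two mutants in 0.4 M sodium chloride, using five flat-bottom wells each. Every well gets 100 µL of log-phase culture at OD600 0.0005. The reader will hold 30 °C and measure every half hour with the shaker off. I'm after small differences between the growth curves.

You would be letting a light sprinkling of cells develop in place, then measuring just part of it. Isolated founders make isolated heaps, and the reading comes to reflect where the heaps are, however evenly you dispensed them.

Your yeast will form microcolonies, so wells of one strain will give different curves. A mild salt defect could be buried, or a chance difference mistaken for one.

Make two changes to get the continuous lawn that repeatable curves require. Bring the starting OD600 up to about 0.01, by spectrophotometer, and fill to 200 µL, since smaller volumes let cells mound, probably through sloshing. Leave shaking off, as it can clump them. These values are starting points, so spend tomorrow on a few densities around 0.01, with and without salt, in at least four wells each. Proceed with the lowest that shows overlapping traces and evenly covered bottoms the next day.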